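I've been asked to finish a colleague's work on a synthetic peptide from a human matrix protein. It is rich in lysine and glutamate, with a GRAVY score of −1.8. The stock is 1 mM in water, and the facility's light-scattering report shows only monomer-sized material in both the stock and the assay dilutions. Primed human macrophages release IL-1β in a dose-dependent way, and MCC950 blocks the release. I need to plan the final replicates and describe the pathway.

I'll keep the water stock and read the inhibitor result in the usual way, as evidence that the response depends on NLRP3.

Water causes trouble with hydrophobic peptides such as candidalysin, which can stay suspended as microparticles. These make the peptide seem weaker and can activate NLRP3 when macrophages swallow them. In that situation I would dissolve fresh powder in neat DMSO, test around 1 µM and below, and look for particles before naming a mechanism. Even there, results vary between labs, so I would check by comparing solvents.

My peptide is strongly hydrophilic, and light scattering already shows that it is dissolved, including in the dilutions the cells receive. There is no particle problem for DMSO to solve.

So I'll run independent replicates with water vehicle controls, measure LDH alongside IL-1β and choose a dose on the rising part of the curve. I'll pretreat with 2 µM MCC950 for an hour, include nigericin as the positive control and blot for mature 17-kDa IL-1β. The write-up will say that the pathway evidence is pharmacological.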